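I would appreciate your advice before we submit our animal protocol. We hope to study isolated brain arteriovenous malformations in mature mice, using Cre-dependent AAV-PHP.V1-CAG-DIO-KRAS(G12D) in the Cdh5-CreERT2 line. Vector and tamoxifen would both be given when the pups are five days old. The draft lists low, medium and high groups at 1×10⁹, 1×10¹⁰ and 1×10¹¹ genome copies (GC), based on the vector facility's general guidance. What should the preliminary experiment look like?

Move the whole range down to **1×10⁷, 3×10⁷ and 1×10⁸ GC per pup**. Facility guidance aims at extensive transduction, but isolated malformations come from very few initiating events. Your "low" group would develop some 60 lesions each and survive poorly, while your highest would probably die before weaning.

1. Predict the average count by dividing the dose by 1.6×10⁷ GC. The new groups should give roughly 0.6, two and six lesions, making 3×10⁷ GC your likely choice. The supporting data are limited, so let your own lot and colony decide.

2. Serially dilute to 1×10⁹, 3×10⁹ and 1×10¹⁰ GC/mL in PBS containing 0.001% Pluronic F-68.

3. Under anaesthesia, administer 10 µL retro-orbitally, followed straight away by 100 µg subcutaneous tamoxifen in corn oil. Include Cre-positive, tamoxifen-treated controls given empty vector.

4. Record survival to your intended age, then map lesions throughout each brain.

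5. Select the dose that gives a few well-separated lesions. Request enough animals to cover both deaths and the roughly 15% of brains expected to be lesion-free when the mean is about two.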